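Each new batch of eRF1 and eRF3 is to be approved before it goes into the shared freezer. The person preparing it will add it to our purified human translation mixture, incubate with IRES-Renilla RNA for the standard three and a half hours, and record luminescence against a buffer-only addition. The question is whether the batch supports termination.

With an incubation lasting hours, even the buffer-only tube makes nearly full luciferase activity, though some product forms slower, RNase-resistant bands.

1. Translate N-terminally tagged reporter with proven factors, the new batch, and buffer. Results vary among labs, so these controls must show how our mixture behaves.
2. Blot every reaction as well as reading it, because light alone could approve a dead batch.
3. If buffer gives much less light, approve batches that restore it. If it gives only a shift, approve batches that remove the shift. If it gives neither, assay peptide release directly and check for contamination.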